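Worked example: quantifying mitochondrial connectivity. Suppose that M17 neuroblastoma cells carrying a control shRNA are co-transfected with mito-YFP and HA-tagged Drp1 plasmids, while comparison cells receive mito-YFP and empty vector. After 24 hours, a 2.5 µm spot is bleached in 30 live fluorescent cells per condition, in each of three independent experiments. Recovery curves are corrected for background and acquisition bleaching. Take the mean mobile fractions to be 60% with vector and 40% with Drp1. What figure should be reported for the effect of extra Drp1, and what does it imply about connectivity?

Your recovery signal comes from unbleached YFP diffusing into the spot through continuous mitochondrial matrix. Fragmentation cuts off that supply and lowers the plateau. Whole mitochondria moving into the spot can also restore signal, but this is generally much slower than matrix diffusion and is unlikely to explain a gap this large. If extra Drp1 did nothing, both groups should recover to about 60%.

You select cells by YFP, so some could lack the Drp1 plasmid. However, plasmids mixed before transfection enter together in complexes carrying many copies, and most fluorescent cells should express both. Any exceptions would pull your result towards the control. If, as a rough allowance, 10 to 20% lacked Drp1, the expressing cells would average about 38 to 35%, which leaves the interpretation unchanged. HA staining could refine that figure, but your conclusion doesn't depend on it.

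Report a fall in mobile fraction of 20 percentage points, from 60% to 40%, equivalent to a one-third relative reduction, with uncertainty calculated across the three experiments. This indicates reduced mitochondrial connectivity, consistent with increased Drp1-driven fission. The figure describes the exchange of matrix YFP, so it does not translate directly into one-third fewer connections.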